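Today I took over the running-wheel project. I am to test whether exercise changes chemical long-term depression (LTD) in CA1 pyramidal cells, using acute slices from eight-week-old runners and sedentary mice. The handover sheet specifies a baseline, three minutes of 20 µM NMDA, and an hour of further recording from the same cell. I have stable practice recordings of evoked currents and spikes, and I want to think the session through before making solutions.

The sheet does not say what stops the NMDA acting. If I just rinse, some neurons from mice this age may stay depolarized permanently. Bath exchange takes minutes, and trapped agonist probably keeps current flowing once depolarization has lifted the magnesium block. I cannot simply replace lost cells, since I might end up comparing the toughest neurons from each housing group. I need to shut the receptors off with APV as soon as induction is over, which still allows LTD.

First, I will mix artificial cerebrospinal fluid (ACSF) with these millimolar amounts: NaCl 125, NaHCO₃ 25, NaH₂PO₄ 1.25, KCl 3, glucose 25, CaCl₂ 2, MgCl₂ 1.3 and sodium ascorbate 1. Those last two settings reportedly favor healthy cells. Everything gets carbogen and runs at 3 mL/min and 32°C.

Next, I will prime separate ACSF, NMDA and APV lines and make their delays agree. This deserves the most care, because late APV prolongs the stimulus and early APV cuts it short.

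For each cell, I will record the baseline, deliver 20 µM NMDA for three minutes, move straight to 100 µM APV for five, and complete the hour in ACSF. Any NMDA receptor measurements must wait for APV to clear.

Both housing groups need time-matched cells given only APV, since prolonged recording can itself raise threshold and slow the upstroke. I will judge changes against those cells. I will also check that APV throughout induction abolishes LTD.

I should see several minutes of spiking before the voltage settles near its starting value. In ordinary mice, I expect currents to shrink by nearly a third, and control currents by only a little.

This recipe is not proven optimal, and I have no figure for how often plain rinsing fails. My pilot will therefore track cells that never recover, group by group. Continued losses mean checking when APV reaches the bath, while absent LTD means checking for premature delivery or carryover.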